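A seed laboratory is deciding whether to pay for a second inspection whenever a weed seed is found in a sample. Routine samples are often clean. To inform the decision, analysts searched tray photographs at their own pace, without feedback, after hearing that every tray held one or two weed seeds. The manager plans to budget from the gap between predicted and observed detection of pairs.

Budgeting from this gap would probably overstate the misses caused by a first find. Let e and h be detection rates for easy and hard seeds alone, and b the rate of finding both. Independence predicts e × h, so the gap is e × h − b.

Promising a seed prolongs searching only until the first find. Thus h rises by some amount d while b barely moves. With e steady, the gap grows by e × d without any additional second seeds being missed.

Before budgeting, retest with "zero, one or two," including clean trays and allowing empty answers.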